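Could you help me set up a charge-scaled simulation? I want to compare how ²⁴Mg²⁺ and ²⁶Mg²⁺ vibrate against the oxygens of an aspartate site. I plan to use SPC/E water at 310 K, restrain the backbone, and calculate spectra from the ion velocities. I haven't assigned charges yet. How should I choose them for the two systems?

The customary choice is one factor throughout, so first ask whether your candidates need different values. If they do, equal treatment handicaps whichever is further from its own. Soil bacteria ranked in a single medium suffer this way, as a strong producer of iron-binding compounds can look feeble on the wrong carbon source. In your field, 0.80 suits magnesium but can underbind calcium to carboxylate, giving a false preference of about 3 kJ/mol unless each is calibrated on acetate.

That requires an electronic difference between the ions. Yours are isotopes, with the same nuclear charge and electrons, so they move on the same potential energy surface.

Use 0.80 for both, scale the carboxylate to match, and keep each box neutral. Leave all other interaction parameters identical, change only the ion's mass, and compare the spectra directly.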